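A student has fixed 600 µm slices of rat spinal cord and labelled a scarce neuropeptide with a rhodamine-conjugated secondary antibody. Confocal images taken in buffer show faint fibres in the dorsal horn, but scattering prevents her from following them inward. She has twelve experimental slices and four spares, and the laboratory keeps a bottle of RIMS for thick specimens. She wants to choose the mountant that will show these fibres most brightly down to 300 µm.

**Question 1. Why might the bottle on the shelf disappoint her?**

RIMS owes its high refractive index to about 80-88% w/v iohexol, also sold as Histodenz. Iohexol reduces the fluorescence of xanthenes, including rhodamine, fluorescein and Alexa Fluor 488, and the effect increases with concentration. Her cord could become transparent while its faintest fibres become undetectable. Other iodinated contrast agents also cost signal, and an antifade is unlikely to help because accelerated bleaching does not seem to be responsible.

**Question 2. What should she prepare, and how is it used?**

She should cut the iohexol and let other solutes supply the missing index. OPTIClear does this, giving 1.47-1.48 at 32% iohexol. She dissolves 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in a little water, sets the pH to 7-8 with hydrochloric acid, and makes up to 10 mL. Washed slices rock gently in at least three tissue volumes for about six hours at 37 °C. She mounts them in that same liquid, images without delay, and stores them in PBS to avoid a gradual decline.

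**Question 3. How can she tell whether she has chosen well?**

Some dimming is likely to remain, and the evidence comes mostly from dyes and human brain, so she should test her spares. She records fibres in buffer, soaks each spare in one candidate, and records them again at unchanged settings. Retention is the background-subtracted intensity in medium divided by the background-subtracted intensity in buffer. She measures it superficially, where clearing is least able to disguise a loss. She then checks fibres against background at 300 µm, both immediately and after her usual imaging delay. The brightest candidate that works at that depth is used for all twelve slices, with one fixed immersion time.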